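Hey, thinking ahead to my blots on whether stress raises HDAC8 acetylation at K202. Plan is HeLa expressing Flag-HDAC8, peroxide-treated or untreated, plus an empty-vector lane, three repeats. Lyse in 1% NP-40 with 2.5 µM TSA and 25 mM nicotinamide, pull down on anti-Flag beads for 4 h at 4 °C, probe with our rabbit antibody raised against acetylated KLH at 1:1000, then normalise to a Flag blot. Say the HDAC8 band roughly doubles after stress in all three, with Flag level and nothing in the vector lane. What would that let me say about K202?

Let's start with what the antibody sees. It was raised against acetylated KLH, so it recognises acetyl-lysine in many sequence contexts. HDAC8 has many lysines, and the Flag tag adds more, all running in the same band. We could get a doubling from K202, from another site, or from several sites while K202 stays put. We have no basis here for assuming that K202 dominates the signal, and neither the Flag blot nor the vector lane tells sites apart.

Could the band be something else? HDAC8 runs near the IgG heavy chain, but a clean vector lane argues against bead antibody as the source. A co-migrating acetylated partner is possible, though it would need to be recovered in quantity at just that size, so we can rank it lower. Our TSA and nicotinamide also make substantial deacetylation during the pull-down unlikely.

So we could say that peroxide roughly doubles the acetyl-lysine signal on Flag-HDAC8, provided the blot is in its linear range. We couldn't yet say that K202 is acetylated at all, let alone that its acetylation rises.

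To get there, we add Flag-HDAC8 K202R with and without peroxide. Losing the increase would implicate K202, although the mutation could affect other sites indirectly. For direct evidence, we quantify the acetyl-K202 peptide by targeted mass spectrometry, or use a site-specific antibody validated against K202R and acetylated versus unmodified peptides.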